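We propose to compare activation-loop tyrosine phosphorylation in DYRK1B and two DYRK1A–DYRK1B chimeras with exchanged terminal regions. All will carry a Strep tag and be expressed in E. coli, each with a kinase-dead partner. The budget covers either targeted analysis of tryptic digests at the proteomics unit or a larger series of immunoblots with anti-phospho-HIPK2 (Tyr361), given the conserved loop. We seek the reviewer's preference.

These proteins differ outside the site of interest, while their negative controls abolish modification both at that site and beyond it. Wherever that is so, signal from the wrong place passes the control and can masquerade as a difference in the right place.

A chimera that gains phosphorylatable tyrosines might thus blot more strongly and be credited with a more fully phosphorylated loop. For these constructs that is only a suspicion. On bacterial DYRK1A, however, the antibody's signal survives the Y321F substitution, probably owing to other autophosphorylated tyrosines. Loop conservation and earlier use are therefore no evidence of specificity, and empty kinase-dead lanes would establish no more than tyrosine autophosphorylation.

I favour the proteomics option. Specify tandem mass spectrometry with the phosphate localised to the loop tyrosine, and include labelled standards for the phosphorylated and unmodified peptides so that the constructs can be compared. Should you later want blots for routine work, first make a tyrosine-to-phenylalanine loop mutant of each construct, and require it to lose the antibody signal while retaining general phosphotyrosine staining.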